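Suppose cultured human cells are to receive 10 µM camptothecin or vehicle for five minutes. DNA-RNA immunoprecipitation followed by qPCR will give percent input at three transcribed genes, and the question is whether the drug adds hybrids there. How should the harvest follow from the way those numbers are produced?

Percent input counts hybrids that survive extraction, so signal is roughly proportional to hybrids at lysis × fraction surviving. At selected loci, crosslinking detects gains as this pulse ends, yet immediate lysis misses transient gains and shrinks stable ones. That points to poor survival, probably through unsealed topoisomerase I nicks, though this is unproven. Drug-free recovery reveals the gains, but may also add hybrids and so misstate their original size. Therefore, wash both groups with PBS, allow 15 minutes in drug-free medium, then lyse, and report the difference as measured after recovery.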